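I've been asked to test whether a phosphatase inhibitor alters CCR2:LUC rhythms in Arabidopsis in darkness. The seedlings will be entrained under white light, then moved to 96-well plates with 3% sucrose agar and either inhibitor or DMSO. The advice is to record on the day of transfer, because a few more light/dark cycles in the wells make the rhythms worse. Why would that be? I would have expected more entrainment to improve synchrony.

The cause is unsettled. Something about the wells could be responsible, but seedlings that wait also get older, so it could be age.

What happens is clear enough to plan around. Across one to three extra cycles, CCR2:LUC rhythms in darkness grow steadily more damped and less precise, and phase slips about an hour later per cycle. Three cycles would leave roughly a quarter of my seedlings without a fit. My settling period would degrade the very rhythm I want to test.

I don't need the mechanism to avoid this. Recording promptly removes both the wait and the ageing, and giving inhibitor and control seedlings the same age and time in the wells keeps them comparable under either explanation.

I also mustn't average only successful FFT-NLLS fits, since that favours strong rhythms. I'll assign failures a relative amplitude error of 1 and show the overall mean, fitted-only mean and failure percentage.

I'll sow both groups together, transfer them on the afternoon of day six, and start recording at that dusk at 21°C.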